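Tests with a common weakness can be unanimous and wrong. I met this twice in today's reading.

Yeast growing beside a toxin producer is scored by clearing, death staining and colony counts. All three register only inhibition or death, so all stay negative when the cells respond by elongating.

In flies, RNA interference and CRISPR in body tissues can both cause sickness although mutants born without the gene are healthy. Possibly two separate artifacts look alike, because almost any insult sickens a fly. In neither case does the extra test escape the first one's weakness.

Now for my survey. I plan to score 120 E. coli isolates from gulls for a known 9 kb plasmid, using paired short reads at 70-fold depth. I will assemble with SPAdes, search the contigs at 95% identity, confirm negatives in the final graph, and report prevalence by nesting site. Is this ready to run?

My contig search corresponds to looking for clearing, and my graph search to adding the death stain. Both see only what survives simplification. The fly tests invent an effect, whereas mine would hide carriers.

So it isn't ready. SPAdes can drop an entire plasmid from both outputs although the reads contain it, and an absence call needs those reads. For each negative, I'll map them against the plasmid plus the isolate's assembly. I'll count near-complete coverage as presence if the plasmid-to-chromosome depth ratio resembles that of confirmed carriers, then reassemble those isolates with plasmidSPAdes and search again.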